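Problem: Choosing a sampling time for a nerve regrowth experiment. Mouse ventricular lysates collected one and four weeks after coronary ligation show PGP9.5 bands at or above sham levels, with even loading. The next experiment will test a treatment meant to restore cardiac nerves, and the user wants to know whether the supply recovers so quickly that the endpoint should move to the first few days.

The usual approach reads this band as nerve supply, but PGP9.5 (UCHL1) also comes from cardiomyocytes. Limited mouse evidence puts their share at roughly three quarters in healthy myocardium, and they drive the rise after infarction. Nerves could therefore still be missing. Do not move the endpoint on this basis. Co-stain sections from each time point for PGP9.5, troponin T and tyrosine hydroxylase, and check which cells are labeled. Divide the area of fibers outside myocytes by myocardial area, compare with matched sham regions, and schedule from that time course.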